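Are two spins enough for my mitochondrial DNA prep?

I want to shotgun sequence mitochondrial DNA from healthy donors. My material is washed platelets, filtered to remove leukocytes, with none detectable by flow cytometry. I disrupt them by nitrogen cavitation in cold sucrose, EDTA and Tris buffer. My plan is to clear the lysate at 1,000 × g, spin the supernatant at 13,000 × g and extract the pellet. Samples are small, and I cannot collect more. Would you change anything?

**Best answer**

Take the cleared supernatant straight to 13,000 × g and extract that pellet, just as you planned.

The time to change this scheme is when nuclear DNA escapes the first spin. That happens in moth thorax homogenates, possibly because the nuclei are small or broken. There you would add a tuned spin at around 6,000 × g, reject its pellet and collect mitochondria from the liquid above it.

Your material, however, is platelets, which have no nuclei. Filtration has removed the white cells that would supply them, and washing removes most free plasma DNA. An additional spin would have essentially no nuclear material to clear, while it would pellet some of your mitochondria. Tuning it would also use up irreplaceable sample.

The ordinary procedure is all you need:

1. Disrupt the platelets as you do now, and keep the lysate on ice.
2. Centrifuge at 1,000 × g for 10 minutes at 4 °C to bring down unbroken platelets and large fragments.
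3. Move the supernatant into a clean tube. If the pellet is large, you can resuspend it, disrupt and clear it again, and combine the supernatants.
4. Centrifuge at 13,000 × g for 10 minutes at 4 °C. Point the hinge outward so that you know where the pellet lies even if it is hard to see.
5. Draw off the liquid and extract the pellet with a kit intended for small amounts of DNA, eluting in a small volume.
6. Measure the DNA with a fluorescent dye assay, since absorbance is unreliable at low concentrations.
7. Make low-input libraries, sequence them and check that coverage spans the whole mitochondrial genome.

Expect a low DNA mass, because the nuclear genome that makes up the bulk of most extracts is missing. Your effort is best spent on avoiding losses during transfers.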